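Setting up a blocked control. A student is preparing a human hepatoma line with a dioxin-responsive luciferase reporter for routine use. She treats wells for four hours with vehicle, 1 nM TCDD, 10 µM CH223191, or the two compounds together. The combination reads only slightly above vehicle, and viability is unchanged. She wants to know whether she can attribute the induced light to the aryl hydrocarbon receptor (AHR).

She can. Antagonist excess misleads when the agonist resists CH223191. SU5416, for example, can keep most of its hepatoma reporter signal at 100 nM against 10 µM antagonist, and then needs its own calibration and a genetic test to reveal its AHR dependence. Labs differ on this, so check it if you use that ligand.

Here the agonist is TCDD, which CH223191 inhibits well, so the ordinary reading holds. She should calculate the retained fraction as (combination − antagonist alone) / (TCDD alone − vehicle) and report the small value as support for AHR-mediated induction.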